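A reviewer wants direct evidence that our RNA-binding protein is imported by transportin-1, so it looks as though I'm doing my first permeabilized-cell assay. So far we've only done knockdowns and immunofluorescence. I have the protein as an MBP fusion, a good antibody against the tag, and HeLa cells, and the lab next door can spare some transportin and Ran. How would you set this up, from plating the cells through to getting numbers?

I'd compare your fusion with and without transportin, then show that import is specifically blocked.

- Plate HeLa on polylysine-coated coverslips to reach 70% confluence the next day.
- Make transport buffer with 20 mM HEPES pH 7.3, 110 mM potassium acetate, 2 mM magnesium acetate, 1 mM EGTA, 2 mM DTT and protease inhibitors.
- Permeabilize in buffer with 40 µg/mL digitonin for 5 minutes on ice. Wash, leave 10 minutes in cold buffer to deplete endogenous factors, and wash again.
- Invert onto 40 µL containing 0.5 µM cargo, 1 µM transportin, 3 µM RanGDP, 1 mM ATP, 0.5 mM GTP, 5 mM creatine phosphate, 20 U/mL creatine kinase and 0.01% Triton X-100. Incubate in a humid box for 30 minutes at room temperature.
- Wash, fix in 4% formaldehyde, permeabilize with 0.2% Triton, and stain with anti-MBP and Hoechst.

Include no transportin, MBP alone, and the transportin inhibitor M9M or, failing that, RanQ69L-GTP. Borrow an M9 cargo as a positive control.

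Measure background-subtracted nuclear intensity at identical settings in at least 100 cells per condition, and compare the means from three independent experiments.

Do a digitonin pilot first, choosing a dose that lets 70 kDa dextran into the cytoplasm but not nuclei. Spin your cargo just before use, too, because RNA-binding proteins readily aggregate and stick to cytoplasm. The trace Triton in the mix can reduce that sticking, but dilute it accurately, since higher doses open nuclei. Pilot with and without it, checking background and dextran exclusion after the full 30 minutes. If nuclei leak or it doesn't help your cargo, try 1% BSA (10 mg/mL) instead.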